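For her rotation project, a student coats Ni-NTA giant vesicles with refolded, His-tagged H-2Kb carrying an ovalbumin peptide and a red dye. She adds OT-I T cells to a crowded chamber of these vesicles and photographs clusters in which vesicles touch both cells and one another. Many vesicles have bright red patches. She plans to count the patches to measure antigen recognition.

**1. Why might her count overstate recognition?**

Refolded, labeled class I peptide-MHC can make vesicles adhere and concentrate at their shared faces without any receptor. Many similarly anchored proteins do not, so an evenly distributed CD58 control would not settle the matter.

**2. What should she measure first?**

She should image this H-2Kb preparation without cells, at the same loading. Using background-subtracted means for touching vesicles A and B, she calculates R = I(contact) / [I(free A) + I(free B)]. Doubled brightness gives only R = 1. A higher value across at least three preparations, while a lipid dye stays near 1, indicates self-binding.

**3. If it does bind itself, can she still use it?**

Yes, she can. She should dilute the vesicles and record existing patches before adding cells. She then divides each cell contact's intensity by that vesicle's free-membrane intensity, leaving out vesicle–vesicle junctions. If the signal reflects recognition, a weaker peptide on H-2Kb should reduce both this enrichment and ZAP70 recruitment in the cells.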